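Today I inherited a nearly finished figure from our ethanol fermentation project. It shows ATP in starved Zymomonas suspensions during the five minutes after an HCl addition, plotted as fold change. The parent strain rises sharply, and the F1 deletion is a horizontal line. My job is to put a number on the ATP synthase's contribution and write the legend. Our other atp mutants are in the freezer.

That horizontal line is only a blank if those cells could still make ATP some other way. After starvation, an F1 deletion may have lost substrate-level production too, and nothing in this figure tests that. I also need the FO deletion, which can handle glucose normally yet still respond to acid. Ignoring such a response would make my number too large.

I will confirm that both deletions lack wild-type alleles, then grow and starve them alongside the parent. Each batch gets split for a 3.5-unit pH drop, a mock and 5 mM glucose. Since baselines may differ, I want absolute ATP per biomass, with each response calculated as the change from time zero minus the mock's change.

Glucose gets read first. Any mutant well below the parent is out as background. For one that matches, parent minus mutant after acid is my provisional number, and its leftover rise stays labelled unexplained. If both fail, I give no number.

For now, the legend will read, "The rise is consistent with synthase activity, but general metabolic impairment of the mutant has not been excluded."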